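Dried blood cards let a laboratory measure the metabolite NAD+ in samples collected elsewhere. Once a spot is extracted into water, however, its NAD+ can rise even in the freezer, probably because surviving enzymes make more from related compounds. A deficient donor could then appear normal.

Golgi-Cox staining reveals the shapes of neurons by soaking brain in metal salts for weeks. Unfixed, thawed human tissue digests itself at the usual warm temperatures, probably before the stain gets in, and few neurons appear. In both methods, the specimen's own activity continues during a wait and becomes part of the result.

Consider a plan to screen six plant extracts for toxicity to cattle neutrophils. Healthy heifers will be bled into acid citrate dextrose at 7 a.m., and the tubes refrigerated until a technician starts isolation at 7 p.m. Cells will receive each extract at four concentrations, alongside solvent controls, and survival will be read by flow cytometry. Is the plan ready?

Here too, active material is left waiting, and it will move away from its starting state. The neutrophils correspond to the brain tissue, and apoptosis to its self-digestion. Cold helps the stain, but the frozen extracts show that it guarantees nothing. Controls will already be dying, so the screen would describe toxicity to failing cells and might obscure modest effects.

The plan needs a new timetable. Chilled cattle blood does not keep its neutrophils for a working day, and EDTA does no better. Viability falls from about 90% to around 80% by six hours, and a third or more are apoptotic by twelve. Begin isolation by 10 a.m., or move the bleeding to within three hours of the technician's start. Before dosing, confirm that at least 80% of neutrophils are negative for both annexin V and propidium iodide.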